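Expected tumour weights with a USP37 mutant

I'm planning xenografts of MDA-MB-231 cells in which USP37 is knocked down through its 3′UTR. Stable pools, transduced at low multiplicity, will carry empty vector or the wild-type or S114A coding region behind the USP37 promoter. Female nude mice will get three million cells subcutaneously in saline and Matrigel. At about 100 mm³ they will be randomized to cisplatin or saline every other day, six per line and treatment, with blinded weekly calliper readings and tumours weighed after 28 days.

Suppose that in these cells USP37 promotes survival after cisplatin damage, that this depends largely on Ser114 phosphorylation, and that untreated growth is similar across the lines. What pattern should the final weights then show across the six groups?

A hairpin against the 3′UTR depletes native USP37 while sparing constructs that carry only the coding region, so each pool relies mainly on the version you supply. Abnormal dosage could blur the comparison if, for example, a large excess of S114A made up for its weak activity. Here, though, low multiplicity gives mostly single integrations, the USP37 promoter makes gross overexpression unlikely, and pooling averages over insertion sites. Both constructs also share this arrangement, so dosage is unlikely to change the ranking.

The three saline groups should have the heaviest tumours, with similar mean weights, since untreated growth does not differ between the lines.

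With cisplatin, the groups should separate. Empty-vector tumours have little USP37 to help them survive the damage and should be the lightest. Wild-type tumours regain that protection and should be the heaviest of the treated groups, though probably still lighter than their saline controls. S114A tumours should be close to empty vector, or slightly heavier if some protection is independent of Ser114.

The expected order is therefore **all three saline groups > wild type with cisplatin > S114A with cisplatin ≥ empty vector with cisplatin**.

Six mice per group may not resolve a small gap between the last two. The informative result is a larger proportional weight reduction with cisplatin for S114A than for wild type, tested as a line-by-treatment interaction on log weights.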